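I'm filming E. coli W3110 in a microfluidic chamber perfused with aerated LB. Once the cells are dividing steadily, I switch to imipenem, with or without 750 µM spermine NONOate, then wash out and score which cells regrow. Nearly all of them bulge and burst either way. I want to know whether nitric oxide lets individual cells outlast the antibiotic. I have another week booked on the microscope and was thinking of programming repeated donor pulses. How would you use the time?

Spend it on a second perfusion medium before trying pulses. A chamber fed with LB has the same weakness as a flask of it. Nitric oxide (NO) blocks terminal oxidases, but well-supplied cells seem able to support their proton motive force by other routes, and imipenem keeps killing. Your present dose could protect most cells in minimal medium.

1. Grow and perfuse cells in either LB or minimal salts with 0.4% glucose. Load exponential cells, since stationary ones may hardly die. Keep loading density, oxygen supply, flow, doses and donor solution age alike.

2. Give each medium four channels: no addition, donor, imipenem, and both. Define S as the fraction of starting cells that regrow after washout, and check it against final CFU / initial CFU in parallel tubes. Protection equals log10(S for both / S for imipenem). Verify substantial killing by imipenem in each medium.

3. Add CCCP channels, at about 50 µM, with and without imipenem. This uncoupler should protect even in LB. Lower CCCP or donor if either kills alone. Lethal NO levels fall outside this approach and may enhance antibiotic killing.

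4. Measure potential after about 15 minutes of NO using 1 µM DiSC3(5). Use parallel suspensions in a fluorometer, where depolarization raises the signal, because single-cell images behave differently. Supply amino acids in the buffer for LB cells and glucose for the others. Judge each shift against that medium's untreated and depolarized references, as a partial shift may give little protection.

5. If NO depolarizes and rescues more in glucose, report tolerance that depends on the medium, naming both. If only CCCP rescues, investigate dose, detoxification and donor decay in the reservoir. If strongly depolarized cells stay that way and still die, this mechanism is doubtful.

Record elongation rates too. The supporting evidence is sparse, and growth arrest or different NO exposure could contribute.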